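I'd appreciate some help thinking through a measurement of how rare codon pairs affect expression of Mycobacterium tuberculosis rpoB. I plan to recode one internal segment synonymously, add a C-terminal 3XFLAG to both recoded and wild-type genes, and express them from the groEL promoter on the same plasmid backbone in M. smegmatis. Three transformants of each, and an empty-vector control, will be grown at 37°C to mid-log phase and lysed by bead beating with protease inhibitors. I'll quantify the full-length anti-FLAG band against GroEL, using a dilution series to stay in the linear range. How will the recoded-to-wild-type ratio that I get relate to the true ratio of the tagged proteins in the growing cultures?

I start from the fact that both genes encode the same protein with the same tag. Extraction, transfer and antibody binding should therefore scale both signals by the same factor. RpoB is large, roughly 130 kDa, and may transfer incompletely, but that loss cancels in the ratio. The dilution series handles saturation, provided it also covers the abundant GroEL.

I do wonder whether M. smegmatis might read these foreign genes differently, perhaps recognising a promoter or start site within the recoded segment that M. tuberculosis would ignore. The two have very similar expression machinery and GC-rich codon usage, so a large difference seems unlikely. To corrupt this measurement, an extra product would also need to be abundant and migrate with full-length RpoB, whereas a start well inside the gene gives a smaller, separate band. If such an event reduced full-length output, the blot would correctly report that reduction. The host matters for extrapolating to M. tuberculosis, but the quantity wanted here is the ratio in these cultures.

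I also consider whether the ratio could shift after harvest, since excess RpoB that has not assembled into polymerase might be degraded or lost as aggregates. That would only matter if the two versions were lost to different extents. Synonymous changes can affect folding, but producing a false twofold difference would require one version to be recovered half as efficiently. With identical sequences, only one recoded segment and matched lysis with inhibitors, I see little reason to expect that.

I therefore expect your GroEL-normalised ratio to match the true ratio of full-length tagged proteins in the growing cultures, within ordinary blot error. A reading of 0.5 would mean about half as much full-length tagged RpoB in the recoded strain. That is steady-state abundance, combining any effects on transcription, mRNA stability, translation and protein turnover.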